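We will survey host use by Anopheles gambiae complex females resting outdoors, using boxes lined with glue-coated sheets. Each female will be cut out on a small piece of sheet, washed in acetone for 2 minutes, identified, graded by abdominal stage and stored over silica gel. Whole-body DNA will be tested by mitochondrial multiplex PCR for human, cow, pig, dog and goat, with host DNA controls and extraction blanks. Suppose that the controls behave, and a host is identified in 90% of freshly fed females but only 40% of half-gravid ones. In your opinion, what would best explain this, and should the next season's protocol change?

Let's follow the blood meal. By the half-gravid stage, a female has been digesting for roughly a day or more, so host DNA is scarcer and more fragmented. Multiplex targets several hundred bases long become hard to amplify, and digestion continues while she remains alive on the sheet.

Could leftover glue inhibit extraction or PCR? Clean host controls would not reveal that, but our freshly fed females had the same glue and acetone wash, and 90% worked. Mild inhibition might tip a few weak samples into failure, but it is unlikely to drive a fifty-point gap. Could half-gravid females have fed on hosts outside our panel? We would need about half of them to do so, against at most a tenth of fresh females from the same boxes, which is implausible.

Digestion is therefore our best explanation, and we can keep the traps and acetone wash. Next season, we should empty boxes early each morning, dry specimens promptly and base the main host-use estimate on freshly fed females. We should report half-gravid results separately, calling failures unidentified, since hosts with longer amplicons may drop out first. If we need those females for numbers, we can retest negatives with targets of roughly 100 to 150 bases.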